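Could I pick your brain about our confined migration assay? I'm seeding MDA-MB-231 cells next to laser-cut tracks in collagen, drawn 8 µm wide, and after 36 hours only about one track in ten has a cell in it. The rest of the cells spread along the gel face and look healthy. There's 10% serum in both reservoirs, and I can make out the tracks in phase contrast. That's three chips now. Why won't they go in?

Most likely they have little reason to enter, because equal serum on both sides gives no gradient. MDA-MB-231 cells should manage an open 8 µm track. I'd work through these in order:

1. Give them a direction. Starve overnight in 0.5% serum, seed in the same, and put 10% on the far side, optionally with 20 to 50 ng/ml EGF. Keep reservoir levels equal and refresh both every 8 to 12 hours.
2. Check that the tracks are open, since damaged collagen also shows in phase contrast. Run 1 µm fluorescent beads through under a few millimetres of head, and measure width and height by confocal reflectance. If they are blocked or shallow, add passes and z-planes, and extend the cuts 20 µm past the gel face. Tracks in freshly set collagen can also close as the laser's bubbles collapse, so if you cast and cut on the same day, try leaving the gel under medium for about 24 hours before cutting.
3. Get cells to the entrances. They may be settling below the tracks, so tilt the chip for 20 to 30 minutes after seeding to land them on the openings.

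Do the bead test first, as it takes minutes, but use an unseeded chip because cells can block the entrances. If beads pass, compare a gradient chip with your current setup and score entry at 24 hours. Include some 12 and 15 µm tracks too. If only those fill, your narrow tracks are probably undersized, so draw them wider or add funnel-shaped mouths.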